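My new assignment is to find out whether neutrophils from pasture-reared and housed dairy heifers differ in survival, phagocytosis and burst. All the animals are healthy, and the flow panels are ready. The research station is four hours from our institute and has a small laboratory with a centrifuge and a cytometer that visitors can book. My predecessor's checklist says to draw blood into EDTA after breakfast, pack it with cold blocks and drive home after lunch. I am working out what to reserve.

The drive alone rules out that checklist. I want isolation to begin within three hours of bleeding the first heifer, and even leaving immediately would miss that. Cold blocks will not halt neutrophil apoptosis, and switching to ACD would not help. By six hours I should expect about a fifth of the cells to be dying or dead, with more by evening, so I would partly be measuring the journey. I will reserve the station laboratory, bring our reagents, and isolate and assay there, bleeding small batches that mix both groups and noting each tube's wait.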